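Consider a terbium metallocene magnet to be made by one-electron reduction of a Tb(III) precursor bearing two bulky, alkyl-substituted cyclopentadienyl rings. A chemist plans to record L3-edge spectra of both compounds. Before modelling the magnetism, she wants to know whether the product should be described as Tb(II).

The size of an edge shift depends on which orbital receives the electron. Filling 4f lowers the white line by 7–8 eV. Filling 5d disturbs the core far less and, for terbium, lowers it by 1 eV or less. Nearly coincident peaks are therefore compatible with Tb(II).

The rising edge can be more informative. In terbium's tris(trimethylsilylcyclopentadienyl) complexes, the trivalent state has a second-derivative minimum 2–3 eV below the white line, and the divalent state lacks it. A two-ring metallocene may behave differently, so she must first establish this contrast in a pair with her type of ligand whose oxidation states are independently known.

She then measures product, precursor and a 1:1 mixture against a single foil, in vacuum at 8–100 K with an unfocused beam. Holding grid and smoothing fixed, she looks for a minimum that fades in the mixture and disappears in the product. As this is no proof of purity, she compares UV-vis before and after XANES, and finally checks that air lifts the white line to the Tb(III) position.

If the reference pair validates the test and all three observations agree, she should model the magnet as Tb(II).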